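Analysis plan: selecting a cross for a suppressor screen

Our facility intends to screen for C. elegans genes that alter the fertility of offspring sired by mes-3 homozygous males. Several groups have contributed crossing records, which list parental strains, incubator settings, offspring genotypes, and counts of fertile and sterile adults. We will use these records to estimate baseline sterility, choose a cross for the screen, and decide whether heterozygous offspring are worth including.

These counts arise when a worker blocks selfing in the mothers, mates them, and inspects the adult offspring. Each worker tends to use whichever females and incubator are at hand. However, sterility from sperm lacking H3K27me3 reportedly depends on mothers carrying both mes-3/+ and homozygous fem-2(ts). A pooled average could therefore dilute a large effect. It could also mimic zygotic rescue, because mothers with two normal mes-3 copies contribute no homozygous mutant offspring.

First, we will classify records by maternal mes-3 genotype, feminizing mutation, maternal temperature history, and offspring rearing temperature. We will not pool across these classes.

Second, we will define the reference cross as follows. Both parents come from mes-3(bn35)/hT2-GFP; fem-2(b245ts), maintained at 15 °C. Mothers are GFP-positive daughters of L4 animals shifted to 24 °C and are confirmed to have no self-progeny. Fathers, grown at 15 °C, are first-generation GFP-negative homozygotes or their heterozygous control brothers. Mating and offspring development take place at 15 °C. If the records lack three independent experiments of this kind, we will perform them.

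Third, within each experiment and offspring genotype, we will divide sterile adult hermaphrodites by all those scored, then subtract the control fraction from the unmarked-sperm fraction. We will report the mean difference and its spread across experiments.

Fourth, screening will begin only if the reference cross gives high sterility with low control values. We expect most heterozygotes from unmarked sperm to be sterile and will retain them.

Fifth, null results from other designs will remain unresolved until repeated beside the reference cross. The background requirement lacks comparative data and a mechanism, and the need for 15 °C is unproven. We will therefore test any change of feminizing mutation separately from any change of rearing temperature, keeping maternal temperature history constant.

Every estimate will carry its maternal genotype and temperatures and will apply only to this mark in that background.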